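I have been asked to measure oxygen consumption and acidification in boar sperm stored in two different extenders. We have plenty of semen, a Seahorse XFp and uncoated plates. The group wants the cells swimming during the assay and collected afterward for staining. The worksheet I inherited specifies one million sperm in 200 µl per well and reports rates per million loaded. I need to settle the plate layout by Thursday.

I should start with how many cells the sensor will see. It reads a temporary 2 µl chamber, so a million evenly suspended sperm would put only 10,000 inside. That may barely register above the blanks. Attaching them would help the signal but defeat our purpose, so I need a denser suspension.

For mouse sperm, about eight million per well is workable. That sounds suffocating, but oxygen used during a reading is restored during mixing and waiting. I cannot assume the same load suits boar sperm, so I will try four, eight and twelve million in duplicate, with two blanks.

Each cycle will have two minutes of mixing, one of waiting and three of measurement. I will choose a load with a clear signal, complete rebound of raw oxygen and steady rates over cycles three to six.

Afterward, I will mix each well, count 10 µl, and divide each rate by (sperm per µl × 2 µl). The worksheet's denominator would make my answers about 100 times too small. I will also look for settling, which would inflate the corrected values.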